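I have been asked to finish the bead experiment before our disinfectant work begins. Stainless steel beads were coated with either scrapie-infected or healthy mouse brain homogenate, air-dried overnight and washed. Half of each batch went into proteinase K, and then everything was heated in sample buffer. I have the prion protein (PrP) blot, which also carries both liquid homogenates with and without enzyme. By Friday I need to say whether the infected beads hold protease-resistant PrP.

I must first compare the digested infected beads with the digested healthy beads, looking across the whole 19–35 kDa region. Signal that persists on the former and disappears from the latter is my evidence of resistance, wherever it runs.

My habit is to look for a drop of 6–8 kDa. However, PrP digested while dried on steel can simply become fainter at its original position, so that habit could make me call contaminated beads negative. The steel might shield the cleavage sites, but that is unproven.

For the comparison to count, both undigested bead lanes need clear signal, since losing a barely visible band means little. The enzyme must also have erased the healthy homogenate's signal and produced the ordinary shortened core in the infected homogenate. If the healthy beads retain anything, I will titrate the enzyme until they clear before making a call. I will not demand any particular surviving fraction.

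The evidence for unshifted survival is narrow and qualitative, so I will see whether a fresh coating behaves the same way.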